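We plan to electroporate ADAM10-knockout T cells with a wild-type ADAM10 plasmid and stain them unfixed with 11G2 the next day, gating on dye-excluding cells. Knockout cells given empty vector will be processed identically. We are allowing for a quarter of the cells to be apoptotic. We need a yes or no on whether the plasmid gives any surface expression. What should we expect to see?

Stressed cells can give false positives through autofluorescence or stickiness, but your empty-vector sample sets that baseline. You are also relying on one epitope in a mixture of cell states, and wherever a state shields an epitope, protein goes uncounted. Apoptotic T cells become almost negative with 11G2 even as their ADAM10 sheds more substrate, probably because exposed phosphatidylserine brings the site too close to the membrane. The clone therefore cannot, alone, compare their abundance with that of live cells.

Some of your expressing cells may well be missed for this reason. That would distort a percentage, but you only want to know whether any are positive. Shielding cannot create signal, and it leaves the healthy majority readable.

Go ahead as planned. If the plasmid works, expect a population brighter than the empty-vector control, and take that as your yes.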